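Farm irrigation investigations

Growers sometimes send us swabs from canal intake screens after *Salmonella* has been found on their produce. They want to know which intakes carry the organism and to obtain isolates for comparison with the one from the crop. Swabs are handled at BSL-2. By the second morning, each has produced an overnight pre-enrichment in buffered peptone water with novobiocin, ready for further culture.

1. Inoculate 10 mL tetrathionate with 1 mL of pre-enrichment and 10 mL Rappaport-Vassiliadis with 0.1 mL. Plate each onto XLT-4 after 20–24 hours, since these remain the standard recovery routes.
2. On transfer day, also streak the pre-enrichment itself onto XLT-4. This matters most, because both broths can miss culturable *Salmonella* from surface water and wrongly clear an intake.
3. Incubate plates at 37°C and check at 24 and 48 hours, as some colonies develop slowly.
4. Purify up to three suspects and confirm by agglutination or PCR, because other bacteria can look similar.
5. Accept a confirmed isolate from any route as a positive. Issue "not detected" only after the direct plate is also negative, since two failed broths are insufficient.
6. If amplicon-based serotyping fails on a direct-only positive, report it as positive with serovar missing. Such failures are common and do not undo confirmation.
7. Each month, divide direct-only positives by all positives. Broth recovery can shift with season, and evidence for the extra plate is limited, so we track its yield on our own material.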